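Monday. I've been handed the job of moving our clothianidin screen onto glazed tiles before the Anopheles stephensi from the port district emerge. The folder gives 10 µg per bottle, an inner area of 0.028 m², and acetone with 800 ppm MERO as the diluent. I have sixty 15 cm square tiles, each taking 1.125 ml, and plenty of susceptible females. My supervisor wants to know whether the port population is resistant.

Matching by area gives 0.357 mg/m², but that shortcut suits insecticides in plain acetone. Those needing MERO can lose 10–200-fold in potency on tiles, so even my susceptible females would mostly survive.

MERO concentration matters much more on tiles, so I'll settle it first, trying 2000 ppm with adjuvant-only controls. That won't close the gap, so I'll then run the colony through fivefold steps from 500 to roughly 0.006 mg/m² and double the fitted LC99.9. This dose will be unvalidated, so standard bottles must confirm any resistance.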